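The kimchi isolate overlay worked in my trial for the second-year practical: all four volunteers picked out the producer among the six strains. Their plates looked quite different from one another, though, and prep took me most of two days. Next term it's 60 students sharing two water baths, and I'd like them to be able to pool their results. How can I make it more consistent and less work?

I'd prepare the cultures and agar centrally and leave students only the spotting, pouring and measuring. Since everyone found the producer, the assay is sound, and the variation most likely came from indicator density, agar temperature and spot size.

For consistency:

- Use one batch of 20 ml base plates, dried equally, with a paper template for the six positions.
- Grow one culture per strain, dispense coded sets, and have everyone spot 3 µl and let it dry. Incubate all plates together.
- Supply one indicator suspension at a fixed OD. Match your best trial plate, or start with 100 µl at OD600 0.1 per 5 ml of 0.7% agar.
- Hold single-use agar tubes at 48°C, with a pouring station beside each bath. Students take one tube, wipe it, add indicator, roll to mix and pour immediately. Base plates should be at room temperature to prevent lumps.

To cut the work:

- Have pairs make one plate each, and prepare for 40 to cover spares. That means 800 ml of base agar and 200 ml of soft agar.
- Send pairs up in three waves, five per bath, about ten minutes apart.
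- Pour plates a week or two ahead and refrigerate them bagged. Melt soft agar in bulk that morning and fill warm tubes with a repeating dispenser.
- Freeze single-use starter stocks now, so later runs need only seven broths inoculating.

For pooling, have each pair enter colony and zone diameters, each measured in two directions, into a shared sheet that calculates halo width as half the difference. Provide a photograph defining the zone edge and an acceptable lawn. Pool positive or negative calls too, as these will agree even when sizes vary.

Rehearse once with a tube held as long as the last wave's will be, and keep those plates as backups. If the baths still cause queues, have a demonstrator at each dispense agar freshly seeded for each wave.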